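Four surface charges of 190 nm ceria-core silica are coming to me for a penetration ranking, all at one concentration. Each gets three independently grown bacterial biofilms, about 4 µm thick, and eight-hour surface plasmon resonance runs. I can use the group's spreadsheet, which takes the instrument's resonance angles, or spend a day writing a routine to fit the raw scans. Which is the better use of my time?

Film-to-film variation would be most people's first objection, but the independent triplicates let me measure it. Replication won't help, though, if my score blends the effect I want with a contrary change in the specimen. Averaging just gives a more precise blend.

The angle is such a score. Particles enrich the bottom few hundred nanometres while the film there probably slackens, and the net shift can stay negative throughout eight hours whatever the particles do. The spreadsheet might favour whichever batch disturbs the film least.

I'll write the routine, so that I can extract the reflectivity at the bottom of the dip, a better early guide to penetration. It needn't follow the waveguide feature, which can start weak and vanish altogether. It must preserve dip depth, reference each trace to injection, and subtract particle-free runs. Batches with larger, faster sustained rises in minimum reflectivity will rank higher, even with falling angles, subject to a confocal check of depth.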